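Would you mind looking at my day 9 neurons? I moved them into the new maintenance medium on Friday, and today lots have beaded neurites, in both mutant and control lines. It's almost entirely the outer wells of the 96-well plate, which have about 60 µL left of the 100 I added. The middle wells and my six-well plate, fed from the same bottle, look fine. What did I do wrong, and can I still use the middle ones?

This looks like evaporation. Going from 100 to 60 µL concentrates the salts about 1.7-fold, easily enough to bead neurites. Your healthy six-well plate clears the medium, and the middle wells are usable if their volumes are still near 100 µL.

1. Exclude the outer wells, even if they recover, and check the next ring in.
2. Fill the perimeter with 200 µL of sterile water or PBS, and seed only the inner 60 wells next time.
3. Use 150 to 200 µL per well, with half changes every two to three days.
4. Check the incubator's water pan today, and keep plates away from the door.

If any damaged wells are irreplaceable, gradually replace the missing volume with warm sterile water, since medium alone leaves them too salty.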